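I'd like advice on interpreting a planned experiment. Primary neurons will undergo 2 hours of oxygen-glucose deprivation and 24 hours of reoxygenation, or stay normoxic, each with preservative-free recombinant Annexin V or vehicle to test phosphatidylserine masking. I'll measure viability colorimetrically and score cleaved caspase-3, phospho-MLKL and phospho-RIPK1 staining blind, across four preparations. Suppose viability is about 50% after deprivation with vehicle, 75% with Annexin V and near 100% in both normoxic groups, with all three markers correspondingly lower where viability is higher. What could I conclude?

Annexin V binds exposed phosphatidylserine in a calcium-dependent way, covering it and limiting its interactions with other proteins and cells. Healthy neurons expose little, so it acts mainly on stressed membranes.

Since it coats membranes, could it cause injury itself and distort your readouts? That would lower viability and raise the death markers, the opposite of what you see after deprivation. Your normoxic Annexin V group also stays near 100%, and none of your readouts relies on Annexin V binding, so this concern doesn't change the interpretation.

Provided the pattern is consistent across the four preparations, you can conclude that Annexin V protects these neurons, preventing about half of the viability loss at 24 hours. Lower cleaved caspase-3 indicates less apoptotic signalling, and lower phospho-RIPK1 and phospho-MLKL indicate less necroptotic signalling. Blind staining that agrees with the colorimetric assay strengthens the case for real protection. The result supports your hypothesis that exposed phosphatidylserine contributes to the injury and that masking it is protective.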